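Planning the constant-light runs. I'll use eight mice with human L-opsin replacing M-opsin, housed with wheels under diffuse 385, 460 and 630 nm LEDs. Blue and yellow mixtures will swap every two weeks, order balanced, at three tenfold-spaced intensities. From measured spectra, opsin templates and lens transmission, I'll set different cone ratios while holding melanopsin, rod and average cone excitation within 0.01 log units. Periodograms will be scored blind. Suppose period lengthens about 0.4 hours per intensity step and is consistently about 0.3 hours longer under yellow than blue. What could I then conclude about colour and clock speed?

Your intensity series lets you size the main worry, which is that lights matched by calculation may still differ for melanopsin or rods in the living eye. At 0.4 hours per log unit, a 0.3 hour difference would require yellow to be effectively 0.75 log units brighter, or nearly sixfold. Errors in templates, lens transmission or cage reflections could exceed your nominal 0.01, perhaps reaching roughly 0.1, but that would give only about 0.04 hours. The L-opsin substitution helps, because it lets 630 nm light drive cones while barely affecting rods or melanopsin.

Period after-effects could also carry across the two-week blocks. With order balanced, however, they should mostly shrink the difference, and would not consistently favour yellow.

You could conclude that cone-derived colour influences circadian period independently of brightness in these mice. Yellow, meaning a higher L-to-S excitation ratio, slows the clock by about 0.3 hours per cycle relative to matched blue, equivalent to a five- to sixfold intensity increase. Blue therefore has the weaker period-lengthening effect over your range. This applies to colour at matched melanopsin excitation, so it doesn't mean that ordinary blue lamps, which drive melanopsin strongly, are weak stimuli.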